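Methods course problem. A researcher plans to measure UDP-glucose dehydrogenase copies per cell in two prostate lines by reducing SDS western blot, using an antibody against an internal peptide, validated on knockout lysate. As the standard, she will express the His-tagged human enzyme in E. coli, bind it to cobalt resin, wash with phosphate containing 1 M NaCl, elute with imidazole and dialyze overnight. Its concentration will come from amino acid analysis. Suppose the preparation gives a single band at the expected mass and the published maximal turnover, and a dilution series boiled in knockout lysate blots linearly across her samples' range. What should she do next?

The calibration is valid if a known amount of recombinant polypeptide gives the same signal as that amount of cellular polypeptide. The task is therefore to decide whether anything distinguishing the two survives as far as the membrane.

Consider first the state of the purified enzyme. UDP-glucose dehydrogenase forms hexamers and binds nucleotides, and bacterial expression, a 1 M salt wash or overnight dialysis might alter its assembly or what it carries. That could matter in a native binding assay. Here, boiling in SDS with reductant converts both standard and sample to unfolded chains. The normal turnover is reassuring, but even inactive molecules would count correctly.

Next comes the assigned concentration. Bound nucleotide or leftover imidazole could distort an absorbance reading, but amino acid analysis does not depend on that reading. It does count contaminating protein, although the single band and full specific activity together make a substantial contribution unlikely.

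The standard also has a His tag and lacks mammalian modifications. The tag adds little mass, should barely affect transfer, and lies away from the internal epitope. A modification within that epitope could reduce recognition of the cellular enzyme, but it would have to occupy a large fraction of the molecules, and nothing given suggests this. Finally, pure protein can transfer and stain differently from protein surrounded by lysate. She has already dealt with that by diluting into knockout lysate, and the response is linear over the range she needs.

She should therefore go ahead with the measurement, running the standard series on the same blots as whole-cell lysates from known numbers of cells of each line. She then interpolates each band, converts to moles using the tagged protein's molecular mass if the standard is expressed by weight, multiplies by Avogadro's number, and divides by the cell equivalents loaded. The result is subunits per cell. She can be confident in it to the ordinary precision of a quantitative western, and the standard needs no further characterization.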